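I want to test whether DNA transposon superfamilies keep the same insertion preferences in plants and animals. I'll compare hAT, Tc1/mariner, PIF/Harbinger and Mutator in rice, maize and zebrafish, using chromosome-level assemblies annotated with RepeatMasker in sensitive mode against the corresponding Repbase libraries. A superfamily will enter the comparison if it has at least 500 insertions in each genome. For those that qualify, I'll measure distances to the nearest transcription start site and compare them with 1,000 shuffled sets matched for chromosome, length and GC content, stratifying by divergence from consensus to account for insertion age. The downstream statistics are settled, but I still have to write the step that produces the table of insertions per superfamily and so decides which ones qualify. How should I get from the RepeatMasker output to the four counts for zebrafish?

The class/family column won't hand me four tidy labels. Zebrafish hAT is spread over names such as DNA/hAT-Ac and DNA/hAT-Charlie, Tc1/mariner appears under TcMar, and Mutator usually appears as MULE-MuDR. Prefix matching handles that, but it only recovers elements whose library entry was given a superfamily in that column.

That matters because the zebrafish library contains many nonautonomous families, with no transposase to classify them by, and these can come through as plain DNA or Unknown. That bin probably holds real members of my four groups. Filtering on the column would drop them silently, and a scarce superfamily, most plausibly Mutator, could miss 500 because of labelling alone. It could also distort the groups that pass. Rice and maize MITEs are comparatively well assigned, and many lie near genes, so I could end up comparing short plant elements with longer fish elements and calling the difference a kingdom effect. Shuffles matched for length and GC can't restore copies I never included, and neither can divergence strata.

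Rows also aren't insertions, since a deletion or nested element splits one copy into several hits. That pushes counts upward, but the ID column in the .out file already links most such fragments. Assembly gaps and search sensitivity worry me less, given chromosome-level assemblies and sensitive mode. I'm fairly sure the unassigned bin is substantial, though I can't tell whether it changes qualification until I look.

But are the families that do have labels correctly assigned? RepeatMasker only copies the library's classification, so one wrongly named consensus brings all its copies with it. A scarce superfamily could pass 500 on that error alone. Mutator concerns me most, since it is well established in plants and poorly documented in vertebrates. I could end up comparing real maize elements with unrelated fish repeats.

I'll therefore retrieve every contributing consensus, translate it in six frames and align it with trusted transposases, leaving the tested entries out of the references. A family counts if its catalytic DDE domain fits the superfamily, or if shared terminal sequences and target site duplications link it to a family that passes. That second route also recovers nonautonomous families from the generic bin, and I'll apply it equally to the plants.

Then I'll collapse fragments by chromosome and ID and count validated families, listing unsupported hits separately. If no zebrafish Mutator family passes, its entry will read "none confirmed" and it leaves the comparison, without any claim that it is absent.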